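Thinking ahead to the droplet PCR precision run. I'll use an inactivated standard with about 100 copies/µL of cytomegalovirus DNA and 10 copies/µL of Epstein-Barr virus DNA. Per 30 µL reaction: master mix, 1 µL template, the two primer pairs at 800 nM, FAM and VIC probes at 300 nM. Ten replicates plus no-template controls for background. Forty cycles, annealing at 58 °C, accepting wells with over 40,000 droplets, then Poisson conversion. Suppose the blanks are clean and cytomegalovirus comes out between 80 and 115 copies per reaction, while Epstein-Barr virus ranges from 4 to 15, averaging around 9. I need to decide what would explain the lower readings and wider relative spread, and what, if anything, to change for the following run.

One microlitre delivers about 100 CMV copies and 10 EBV copies. Poisson sampling alone gives standard deviations of roughly 10 and 3.2, or CVs of 10% and 32%. Both ranges fit, and a mean of 9 is about one standard error below 10. Could the two assays be competing? With about 110 templates among over 40,000 droplets, the targets almost never share a droplet, and recovery near nominal for both leaves no shortfall for primer interference to explain. EBV reads lower and scatters more because tenfold fewer molecules go in. The duplex is performing as it should, so I'll keep the same conditions for the following run.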